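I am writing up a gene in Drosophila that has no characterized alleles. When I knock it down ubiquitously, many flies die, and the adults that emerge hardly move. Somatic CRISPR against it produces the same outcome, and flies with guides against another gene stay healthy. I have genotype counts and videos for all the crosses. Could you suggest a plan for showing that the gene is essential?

The usual approach treats agreement between the two methods as proof, but different off-target effects can produce equally sick flies. Your healthy control tests only its own guides.

Cross your guide line to nos-GAL4 with UAS-Cas9 and sequence two independent frameshifting deletions. Score trans-heterozygotes at the original temperature, inverting vials to count immobile adults. Claim a requirement only if they share the defect, ideally with rescue. If they are normal, rerun each reagent in null and wild-type backgrounds. Protection in nulls fits genetic compensation, while persistent sickness indicates an artifact of that reagent.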